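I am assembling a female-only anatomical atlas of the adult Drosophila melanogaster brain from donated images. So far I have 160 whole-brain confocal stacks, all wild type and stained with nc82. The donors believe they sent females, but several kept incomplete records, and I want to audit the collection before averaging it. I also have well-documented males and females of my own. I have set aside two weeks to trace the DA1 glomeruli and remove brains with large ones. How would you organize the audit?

Screen the protocerebrum first, because glomerular sizes overlap enough to let males through. Using your documented brains at matching depths, learn the ring around the mushroom body peduncle, the arch above the central complex and their lateral junction, then the pars intercerebralis region at the dorsal midline. Together these are about 40% larger in males, which is plainly visible in raw slices without tracing or registration. Test yourself blind on fresh brains of known sex, expecting nearly 100% accuracy with good staining. Then audit the donations, using DA1 only as support and setting aside poorly stained or dorsally damaged specimens.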